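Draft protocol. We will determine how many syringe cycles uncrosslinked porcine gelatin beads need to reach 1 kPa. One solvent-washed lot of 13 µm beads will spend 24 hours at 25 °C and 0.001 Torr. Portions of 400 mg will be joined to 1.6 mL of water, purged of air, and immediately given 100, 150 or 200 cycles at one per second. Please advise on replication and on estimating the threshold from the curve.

Comments. Trapped air can shift the modulus greatly and would be most reviewers' concern, but your purge deals with it.

The difficulty for the analysis is that your horizontal axis counts two things, work applied and time spent in liquid. When both start together, anything in a solid's preparation that delays wetting appears as a need for more work. Replication cannot remove a delay that every sample shares.

In this design, the early strokes probably pass while the beads are still too poorly hydrated to bond. Stiffening will come late, so you will overestimate the shear that hydrated beads require.

The source is the drying pressure. High vacuum leaves gelatin beads slower to absorb water and to gel under shear, even at 25 °C. Amend the protocol as follows.

1. Dry a thin layer with ventilation for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Seal it once its mass is steady, without evacuating it.
2. Check that the powder absorbs a 20 µL water droplet in about a second.
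3. Prepare three separate gels per cycle count, plot log modulus against cycles, and interpolate between the counts that bracket 1 kPa.
4. If you must use vacuum-dried beads, leave every portion in its water for 60 minutes before you start counting cycles.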